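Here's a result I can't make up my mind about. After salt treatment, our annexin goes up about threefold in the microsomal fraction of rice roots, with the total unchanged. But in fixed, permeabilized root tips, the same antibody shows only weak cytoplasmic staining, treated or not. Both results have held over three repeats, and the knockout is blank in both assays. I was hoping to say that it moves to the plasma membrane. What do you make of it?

My best bet is that the fractionation reflects a real change in membrane binding, and the staining loses that pool. Annexins generally bind lipids reversibly through calcium, so EGTA in a standard root fixation buffer can release them, as can detergent even after aldehyde fixation. However, you can't claim the plasma membrane yet, because microsomes also contain ER, Golgi and tonoplast.

Alternatively, binding could occur during homogenization if the salt-treated extracts contain more free calcium. The response might also be in mature root tissue, which you'd miss by imaging tips.

I'd first split each sample and extract with either defined free calcium or 5 mM EGTA. A difference that persists at matched calcium argues against a simple extraction artifact, while release by EGTA shows calcium dependence. Check that Triton solubilizes the pelleted signal, since aggregates also sediment. Resistance to Triton here wouldn't rule out loss during staining.

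For imaging, fix in 4% formaldehyde without EGTA, keep the salt present in treated samples, and stain sections from both tip and mature zones with minimal detergent. In parallel, try anchoring the protein with the amine-to-thiol crosslinker MBS (3-maleimidobenzoic acid N-hydroxysuccinimide ester). Pre-fix for 20 minutes in freshly diluted 400 µM MBS with 0.05% Triton, then include 200 µM in the fixative. Keep Tris, glycine and thiols out of both, since they consume it. It may not help an annexin, so compare with and without MBS, alongside the knockout.

To identify the membrane, use two-phase partitioning with plasma membrane H+-ATPase, tonoplast and ER markers. Live imaging of a functional fluorescent fusion with brief FM4-64 labeling takes longer but avoids both fixation and extraction artifacts. For now, you can say that salt increases the annexin's recovery in the microsomal fraction.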